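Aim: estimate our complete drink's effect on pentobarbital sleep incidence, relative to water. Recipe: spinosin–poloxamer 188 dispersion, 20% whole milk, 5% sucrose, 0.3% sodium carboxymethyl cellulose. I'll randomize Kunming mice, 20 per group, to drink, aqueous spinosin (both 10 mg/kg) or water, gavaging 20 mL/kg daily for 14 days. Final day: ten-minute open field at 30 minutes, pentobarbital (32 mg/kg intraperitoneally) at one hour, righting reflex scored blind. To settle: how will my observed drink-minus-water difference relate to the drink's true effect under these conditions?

Could the milk itself promote sleep or enhance pentobarbital? Possibly, but milk is an ingredient, so any contribution belongs to the complete drink's effect. It would matter only if I credited the difference to the spinosin dispersion. Gavage volume, open-field exposure and timing are shared, while randomization and blind scoring guard against allocation and observer bias.

That leaves sampling error. With 20 mice per group and mid-range incidences, the difference has a standard error of roughly 15 percentage points.

My observed drink-minus-water difference will be an unbiased estimate of the complete drink's true effect under these conditions, with a 95% margin of roughly 30 percentage points either way.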